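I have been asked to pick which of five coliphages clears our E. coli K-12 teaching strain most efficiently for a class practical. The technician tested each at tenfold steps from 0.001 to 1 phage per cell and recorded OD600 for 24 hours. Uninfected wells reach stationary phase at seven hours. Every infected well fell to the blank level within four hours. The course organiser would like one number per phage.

A hasty score ending at the control's plateau would wrongly label a phage inactive if it lysed only afterwards. That is a risk when screening diverse phages for host range, where I would integrate over 0–24 hours and report speed on its own. Here, though, every infected well had cleared by four hours, three hours before the controls became stationary. There is no late lysis to miss, and fast killing is what the class needs. The conventional virulence index is the right tool.

I will subtract the blank and integrate each curve from infection to seven hours. At each dose, local virulence is v = 1 − infected area/control area. I will plot v against log10 of the phage-to-cell ratio, take the area under that plot from −3 to 0, and divide by 3, its largest possible value. That gives one index per phage, with higher values meaning faster or stronger suppression across the doses. I will recommend the highest scorer and mention any runner-up that lies within replicate variation.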